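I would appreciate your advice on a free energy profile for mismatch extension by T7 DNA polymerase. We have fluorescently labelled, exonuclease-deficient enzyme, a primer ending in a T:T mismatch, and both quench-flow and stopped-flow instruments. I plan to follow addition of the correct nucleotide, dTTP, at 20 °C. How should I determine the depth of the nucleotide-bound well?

Most people would convert the single-turnover midpoint straight into a binding energy. Here that likely makes the well too shallow. Despite fast release and hyperbolic rates, your reaction's midpoint sits over tenfold above the net Kd on a dideoxy primer, with only about threefold probably due to that primer. Call it Km.

Record normal-primer stopped-flow traces and quench-flow product curves under identical conditions. Confirm that release is faster than extension, then fit both datasets together with the simplest scheme that works. Set the overall binding energy to RT ln(net Kd/1 M) from that fit, and name the scheme on your figure.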